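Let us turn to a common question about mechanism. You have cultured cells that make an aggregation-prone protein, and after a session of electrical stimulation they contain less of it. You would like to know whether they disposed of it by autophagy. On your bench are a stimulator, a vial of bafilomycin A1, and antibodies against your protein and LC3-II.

The usual approach checks the inhibitor in quiet cells and trusts it thereafter, yet stimulation can make most signs of inhibition vanish. We don't know how widely this happens, so look for yourself. Give both sham and stimulated cultures either vehicle or continuous bafilomycin. Harvest the moment you switch off, before markers can return. Now ask whether the drug raises normalized LC3-II as much with current as without. If the rise is much smaller, you have no verified block, and protein that disappears anyway cannot rule out autophagy.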